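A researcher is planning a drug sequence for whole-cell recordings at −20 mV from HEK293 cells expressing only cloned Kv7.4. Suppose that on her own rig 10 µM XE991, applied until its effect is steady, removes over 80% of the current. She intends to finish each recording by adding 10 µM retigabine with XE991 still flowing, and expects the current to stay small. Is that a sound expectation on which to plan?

The final current is built in two stages. XE991 reduces the vehicle current, Iv, to a remainder, Ix, and retigabine raises that remainder to Ir. The loss is Iv − Ix and the gain is Ir − Ix, so the share restored is (Ir − Ix)/(Iv − Ix).

Full restoration thus requires the opener to multiply the remainder by Iv/Ix. When about half survives, doubling is enough. Cloned Kv7.3/Kv7.5 is in that position at these doses, and its current climbs above baseline through the very channels that were supposed to be blocked. Anyone who assumed full block there could wrongly infer a second target.

Here the remainder is under a fifth, so restoration would take more than a fivefold increase. Retigabine comes nowhere near restoring Kv7.4 at this voltage and these concentrations. One lab's results do not always match another's, which is why block should be checked locally, but her figure comes from her own cells at steady state, and Kv7.4 is their only Kv7 subunit.

She should run the sequence as planned, recording all three currents and expecting little recovery.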